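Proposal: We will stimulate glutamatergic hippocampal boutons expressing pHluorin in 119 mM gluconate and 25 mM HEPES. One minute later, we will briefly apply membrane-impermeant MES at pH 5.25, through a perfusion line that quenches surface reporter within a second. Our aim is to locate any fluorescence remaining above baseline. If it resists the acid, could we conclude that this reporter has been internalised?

Review: The usual objection, that acid might not reach the surface in time, is met by your fast perfusion.

I also considered the single, high buffer concentration, since bulk ingredients can distort the process under study. Phosphate buffer, for instance, suppresses purified fatty acid α-dioxygenases for unknown reasons. Your plateau may well depend on HEPES: with gluconate it disappears at 5 mM, probably because trapped buffer sets the final pH when low chloride stalls the pump.

That would undermine a claim that full acidification requires chloride. You ask only where the reporter is, however, and surface reporter is quenched whatever keeps the vesicles bright. Proceed with the saline as written, and report acid-resistant signal as internal.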